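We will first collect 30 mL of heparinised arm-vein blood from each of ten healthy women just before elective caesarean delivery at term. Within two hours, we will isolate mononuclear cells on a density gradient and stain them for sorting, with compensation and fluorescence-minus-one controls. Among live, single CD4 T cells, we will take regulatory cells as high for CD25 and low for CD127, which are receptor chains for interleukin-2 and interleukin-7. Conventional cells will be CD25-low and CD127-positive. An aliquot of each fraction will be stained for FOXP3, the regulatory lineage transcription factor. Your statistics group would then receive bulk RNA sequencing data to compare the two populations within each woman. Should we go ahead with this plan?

High CD25 with low CD127 identifies regulatory T cells well in healthy adult blood, and the question is whether term pregnancy disturbs that relationship. Activated conventional cells can raise CD25 and lower CD127, allowing them to enter the regulatory gate. That matters most in inflamed sites and tissues such as the decidua. These samples come from the peripheral blood of healthy women before elective surgery, ahead of the inflammation of labour or incision. Extensive contamination is therefore unlikely, and the FOXP3 aliquots would reveal a substantial loss of enrichment.

Cell numbers could be reduced by the expanded plasma volume of pregnancy. Even so, 30 mL should yield around 20 to 40 million mononuclear cells. If roughly a third are CD4 T cells and about 5% of those are regulatory, some 300,000 or more are available before sorting. Losing half would still leave ample material for both FOXP3 staining and bulk sequencing. Pregnancy also increases the low-density granulocytes that remain in the mononuclear layer, but gating on live, single CD4 T cells excludes them.

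Handling could affect the RNA, since heparin inhibits amplification enzymes and time outside the body induces stress transcripts. Here the cells are washed repeatedly and sorted before extraction, which removes nearly all the heparin. The delay is short, and both populations share the same tube and processing, so handling effects should be small beside the differences between lineages.

For the analysis, comparing fractions within each woman removes much of the variation due to genetics, hormones and collection day. Ten pairs should readily resolve the main differences between such distinct populations. The regulatory fraction will probably contain a larger share of memory cells, but that is a real property of the populations being compared, and the stated aim does not require attributing differences to pregnancy itself.

None of these concerns is likely to compromise the comparison. The study should go ahead as planned.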